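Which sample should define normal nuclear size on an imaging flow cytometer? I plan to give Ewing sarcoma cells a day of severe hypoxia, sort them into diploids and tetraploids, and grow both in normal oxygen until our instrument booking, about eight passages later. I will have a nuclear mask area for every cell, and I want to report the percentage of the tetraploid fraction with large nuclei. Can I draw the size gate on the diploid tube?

Gating on the sibling diploids is the usual choice, but it assumes that they keep their size. In the SK-ES-1 line, diploids sorted after severe hypoxia start out normal, yet 6–10 passages later their nuclei are enlarged like those of the tetraploids. A gate drawn on them would count large nuclei as normal. Diploids that were never hypoxic hold their size. Nobody knows the cause, or whether other lines do this, so test yours.

Sort both ploidies from an unexposed flask as well, using a DNA stain with a cell cycle reporter to tell diploid G2/M from tetraploid G1. Book an extra session just after sorting, and run all four fractions and the parental line at both sessions. Compare each tube with its own first run.

If both diploid tubes have shifted, look into your culture, sorting and imaging. If only the exposed one has enlarged, measure its DNA content and retire it as a control. Provided the never-exposed, passage-matched diploids are steady, draw your gate on them.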